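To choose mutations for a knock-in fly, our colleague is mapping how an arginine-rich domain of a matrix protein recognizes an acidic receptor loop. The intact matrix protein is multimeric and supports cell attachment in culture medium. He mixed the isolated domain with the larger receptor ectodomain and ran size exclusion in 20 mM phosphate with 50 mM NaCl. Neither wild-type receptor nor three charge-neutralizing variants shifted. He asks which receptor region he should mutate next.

These runs cannot rule out the loop, because the assay has yet to detect wild-type binding. A multimer can hold on in medium through many weak contacts, whereas a lone domain faces salt screening, dilution and separation on the column. The main repair is to start almost without salt, since such a complex may hold at 5 mM NaCl and mostly fall apart at 10 mM.

1. Dialyze every protein into 20 mM HEPES, 5 mM NaCl, pH 7.2, and use it for mixing and running. Avoid undialyzed additions, because just 3% of a 150 mM stock nearly doubles the salt.

2. Leave out the phosphate. Ionic strength is I = ½Σcz², summed over each ion's concentration c and charge z. His phosphate contributes over 40 mM, against roughly 7 mM for the HEPES.

3. Add a twofold molar excess of the small domain to wild-type receptor, leave it for five minutes on ice, and inspect before injecting. Proteins that aggregate at this salt need another assay.

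4. Look for co-elution on SDS-PAGE against runs of each protein alone. Free basic domain may adsorb, which is tolerable, but its disappearance does not show binding. Recover it with high salt and re-equilibrate thoroughly.

5. Compare 5, 10, 20, 50 and 150 mM NaCl. The suggested threshold has little evidence behind it, so he needs his own.

6. Check without resin, because low salt favors nonspecific contacts. Begin native mass spectrometry near 5 mM ammonium acetate, as 20 mM may leave little complex, and take stoichiometry from the masses.

He can then compare his existing variants with wild type by microscale thermophoresis in running buffer plus 0.05% Tween 20. Those that weaken binding are candidates for the fly. Whether this contact matters in the animal, and whether avidity sustains it there, will still need testing.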